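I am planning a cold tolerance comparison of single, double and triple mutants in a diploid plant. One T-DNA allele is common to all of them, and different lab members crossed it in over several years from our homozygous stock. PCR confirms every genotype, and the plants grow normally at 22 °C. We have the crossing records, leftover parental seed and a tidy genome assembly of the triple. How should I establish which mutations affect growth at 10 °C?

Identical genotyping bands can come from chromosomes that differ greatly just beyond the primers. Your stock could be homozygous for the insertion yet mixed for a large adjacent duplication, with each cross passing on a different version. Tight linkage does not help if the mixture was already there, and normal growth at 22 °C says little about effects in the cold. The triple's assembly therefore speaks for the triple alone.

1. Trace each line to its founding plant, and collect tissue from the generation going into the cold.

2. Sequence every line with long reads and assemble each insertion locus on its own. This is the step to protect if money is short.

3. Calculate depth in windows extending several hundred kilobases either way, and divide by the genome-wide median. Expect roughly 1 for normal copy number, 1.5 for a heterozygous duplication and 2 for a homozygous duplication. Include the triple, since assemblies can collapse duplications longer than the reads. Locate and orient breakpoints with split reads.

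4. For any variant, test individuals from each line and the parental seed by breakpoint PCR or a copy-number assay. With n random plants, the chance of catching a type at frequency p is 1 − (1 − p)^n. For a type at 10%, 29 plants give about 95%.

5. Grow the parental stock at 10 °C and score plants one by one. Distinct classes suggest hidden variation.

6. Remake the decisive genotype with an independent allele of the common gene. Changing only a partner allele can leave the same rearrangement in place.

Credit a mutation when the cold response follows it across independent alleles, and test for cosegregation with any variant. How often related lines differ is unknown, so report structure only where you have examined it.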